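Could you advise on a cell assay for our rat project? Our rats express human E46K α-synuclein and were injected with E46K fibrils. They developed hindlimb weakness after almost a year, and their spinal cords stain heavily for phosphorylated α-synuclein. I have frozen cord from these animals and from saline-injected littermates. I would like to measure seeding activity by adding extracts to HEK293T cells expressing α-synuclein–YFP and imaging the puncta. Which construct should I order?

Puncta appear only if the reporter can adopt the seed's fold and aggregate within the few days of the assay. HEK293T cells divide about daily, so aggregates that build up over a year in neurons may be diluted faster than they grow. An E46K reporter could therefore stay blank despite matching your seeds.

Order full-length α-synuclein–YFP carrying both E46K and A53T as your lead candidate. E46K is thought to provide compatibility, while A53T speeds aggregation. That explanation is untested, and the evidence comes from limited mouse work, so pilot E46K, A53T and wild-type reporters beside it.

Give each line extracts from rats with confirmed inclusions and from saline littermates. Recombinant fibrils cannot replace this tissue, because reporter preferences can change in the animal. After about four days, divide total aggregate fluorescence by cell count. Compare each line with its own saline background, and keep the one with the clearest separation.

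Check any negative cord by staining and by blotting for insoluble α-synuclein. For positives, confirm that leftover injected fibrils would fall well below your detection limit.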